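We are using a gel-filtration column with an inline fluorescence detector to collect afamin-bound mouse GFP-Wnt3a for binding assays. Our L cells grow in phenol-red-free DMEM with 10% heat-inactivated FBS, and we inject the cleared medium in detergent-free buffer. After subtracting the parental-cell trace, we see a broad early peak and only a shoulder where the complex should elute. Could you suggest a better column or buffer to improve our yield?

A quick reading would blame the column for aggregating your protein and send the early fractions to waste. Those assemblies were probably present before injection. Your FBS has been through 56 °C, which reduces its capacity to form Wnt3a–afamin, whichever instrument examines the medium afterward.

Change the culture before the chromatography. Take a single lot of unheated FBS and grow three flasks, one with the serum as supplied, one with it heated, and one with it heated and supplemented with purified afamin. Inject equal volumes without concentrating them, and compare each region's share of the integrated fluorescence. The shoulder should grow in the first and third conditions. Confirm its identity by afamin immunodepletion, then use either condition for production.

Do not expect the early peak to vanish, as something like half the signal is in large forms even with healthy carrier. That estimate comes from sedimentation, and a column dilutes the sample and may retain Wnt, so check your recovery. Save the early fractions for a reporter assay normalized to background-subtracted GFP. Such assemblies seem to keep their activity and can be dispersed by the Frizzled8 cysteine-rich domain.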